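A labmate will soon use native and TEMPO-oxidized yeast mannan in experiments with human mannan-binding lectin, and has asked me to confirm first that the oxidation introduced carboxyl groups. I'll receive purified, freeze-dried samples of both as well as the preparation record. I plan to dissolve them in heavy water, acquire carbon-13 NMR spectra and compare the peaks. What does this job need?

I'll run the two spectra in the usual way, under matching conditions. My question is whether the chemistry worked, and NMR answers it directly.

Seeing these polymers together does remind me of a complication. When human mannan-binding lectin captures and detects them in a bead sandwich, the oxidized one gives less signal, and that gap narrows when calcium chloride rises from 5 mM to 30 or 100 mM. That kind of comparison calls for titrations at several calcium levels.

But there is no lectin in my NMR tube. I am observing the polymer's carbon atoms, so whatever causes the buffer dependence of lectin signal has no bearing on whether carboxyl groups are present. A calcium series would consume sample and instrument time without helping me.

I'll collect enough scans to see the carbonyl region clearly, look for a new carboxyl resonance, and check for reduced signal from the primary alcohol carbons. If those changes appear relative to the native sample, I'll confirm carboxylation and hand the material over, with no additional buffers tested.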